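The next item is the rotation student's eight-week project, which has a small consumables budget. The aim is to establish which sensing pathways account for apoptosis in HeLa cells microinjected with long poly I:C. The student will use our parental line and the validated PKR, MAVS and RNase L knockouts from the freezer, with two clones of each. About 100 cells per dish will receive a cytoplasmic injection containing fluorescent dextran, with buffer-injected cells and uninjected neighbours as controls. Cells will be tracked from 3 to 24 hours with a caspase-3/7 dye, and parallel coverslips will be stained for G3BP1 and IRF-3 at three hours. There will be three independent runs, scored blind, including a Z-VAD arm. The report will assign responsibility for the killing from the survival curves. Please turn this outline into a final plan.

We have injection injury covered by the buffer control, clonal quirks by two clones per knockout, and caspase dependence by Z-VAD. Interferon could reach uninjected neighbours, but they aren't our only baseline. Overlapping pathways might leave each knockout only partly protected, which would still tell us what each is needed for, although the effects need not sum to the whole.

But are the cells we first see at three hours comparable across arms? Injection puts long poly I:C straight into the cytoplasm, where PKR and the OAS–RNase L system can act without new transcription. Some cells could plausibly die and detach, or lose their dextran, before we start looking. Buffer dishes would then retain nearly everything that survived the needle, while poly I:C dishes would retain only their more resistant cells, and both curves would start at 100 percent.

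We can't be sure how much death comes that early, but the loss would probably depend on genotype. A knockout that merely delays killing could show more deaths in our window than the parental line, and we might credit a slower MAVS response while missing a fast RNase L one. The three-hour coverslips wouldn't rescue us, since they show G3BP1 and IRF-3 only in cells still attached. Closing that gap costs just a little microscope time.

Even complete curves can only assign blame among the pathways we perturb, so we should list what else recognises this ligand. The clear omission is TLR3 in endosomes. Injection fixes where the RNA starts, but some might later reach that compartment. Healthy neighbours wouldn't rule this out, since they neither receive the full dose nor lose short-lived survival proteins through translational arrest. We don't know that TLR3 contributes, but without a test we risk naming PKR as the sole cause when it has a partner.

We'll track from injection and add ammonium chloride, starting at 20 mM, to block endosomal acidification in parental and PKR-knockout cells. Treated, buffer-injected cells will show drug toxicity, and the G3BP1 coverslips will show whether treated parental cells still form granules. Protection with granules intact will be reported as suggesting an endosomal contribution, since the drug is nonspecific. Two weeks go to practice, four to the three runs, and two to blind scoring and writing.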